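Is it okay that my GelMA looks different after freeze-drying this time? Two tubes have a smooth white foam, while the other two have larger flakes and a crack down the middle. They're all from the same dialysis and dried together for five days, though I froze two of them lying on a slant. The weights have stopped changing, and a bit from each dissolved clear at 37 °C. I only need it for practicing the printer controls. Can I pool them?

Yes, pool them. The difference almost certainly comes from freezing, since slanting a tube changes the depth of the liquid and how the ice crystals grow, and the dried foam keeps that pattern. Cracks and flakes are common. Steady weights and clear solutions at 37 °C are all the reassurance you need for printer practice.

- Break up the pieces and mix them in one dry, labeled tube. Store it tightly sealed and dark at −20 °C, ideally with desiccant, and let it reach room temperature before opening so that it doesn't collect condensation.
- For a practice ink, start at about 10% w/v, or 0.5 g made up to 5 mL with PBS. Dissolve at 37 to 40 °C with gentle mixing, and spin briefly while warm to remove bubbles.
- Load the cartridge warm, then give it 15 to 20 minutes at around 20 to 24 °C to thicken. Cool it slightly if it drips, or warm it slightly if the filament comes out lumpy.

You can leave out the photoinitiator unless you want to practice curing, which lets you melt and reuse prints made on a clean dish. Keep that ink in the fridge and use it within about a week. A drop of food coloring makes the strands much easier to see while you learn the controls.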